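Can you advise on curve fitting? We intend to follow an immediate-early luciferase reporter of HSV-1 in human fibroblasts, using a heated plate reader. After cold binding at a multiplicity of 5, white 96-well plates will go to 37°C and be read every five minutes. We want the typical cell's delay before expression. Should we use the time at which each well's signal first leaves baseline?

That estimate lets a summed signal speak for individuals because they were all started at once. But where waiting times differ after the start, a sum first moves when the quickest members respond, while most are still silent.

Your reader adds up an entire well, so the departure from baseline will probably understate the typical delay. In Vero cells under such conditions, the first cells precede the median by over an hour. Frequent readings cannot reveal which cells are contributing.

Stricter control of HSV-1 entry is unlikely to close that gap, since much of the disparity apparently develops once genomes are in the nucleus. In Vero cells, 39°C does most to compress onset, and raising the multiplicity from 5 to 20 roughly halves the early cells' lead. Neither benefit is assured in fibroblasts.

Calibrate by microscopy first. Cold-bind a fluorescent reporter virus with the same promoter at a multiplicity of 20, shift rapidly to 37°C or 39°C, and image every ten minutes. Fit a quadratic to each cell's early trace, taking its intersection with baseline as onset. If 39°C reduces the spread, run the reader there, and use the single-cell median as your typical delay under those conditions.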